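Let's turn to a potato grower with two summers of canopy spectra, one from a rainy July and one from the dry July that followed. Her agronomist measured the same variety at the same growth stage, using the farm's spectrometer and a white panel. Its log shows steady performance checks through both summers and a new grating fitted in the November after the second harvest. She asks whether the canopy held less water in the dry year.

The date of that grating replacement is what a spectroscopist would look at first. It falls after both sets of measurements. Had it fallen between them, year and optics would have changed together, and a new grating or mirror can displace a 970 nm water index even when you use the panel faithfully. We would then have needed old and new configurations viewing the same plants at once to link their scales. But both Julys were recorded through the original optics, and the log shows they were stable. So we can compare the years just as they stand.

Here is how. First, discard any scans spoiled by passing cloud or saturation, as you always would, and run both summers through identical processing.

Next, take the reflectance at 970 nanometers, subtract the reflectance at 880, and divide by the sum of the two. That gives you NWI-3. Water absorbs near 970, so the more water the canopy holds, the further below zero this number falls.

Then average the scans within each sampled plot. Your sample size is the number of plots, however often the agronomist pressed the button.

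Finally, subtract the rainy year's mean from the dry year's mean and put a confidence interval around the answer, using the variation among plots. There is no conversion between instruments, so there is no conversion uncertainty to add. If the whole interval lies above zero, tell her that the index shows less canopy water in the dry July. If it straddles zero, tell her these readings don't settle the matter.

Keep your wording close to what was measured. Less canopy water can mean fewer leaves as well as drier ones. She asked how much the canopy held, and the ordinary comparison answers that.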